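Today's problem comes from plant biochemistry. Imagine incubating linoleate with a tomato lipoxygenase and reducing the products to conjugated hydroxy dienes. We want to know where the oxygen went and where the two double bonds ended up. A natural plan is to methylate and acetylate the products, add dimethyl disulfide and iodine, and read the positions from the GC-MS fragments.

That plan assumes that sulfur marks the carbons of the original double bonds. For isolated bonds, it does. But some trans monounsaturated chains with an allylic acetate give mainly two isomeric mono(methylthio) thioethers after four days at room temperature. These reveal only a three-carbon allylic unit, and one compound can pass for two.

Our dienes also have an allylic acetate. Whether they react the same way is an open question, so look for thioethers without expecting any particular share. Treat methyl 8-acetoxy elaidate alongside for four days and inject it unhydrolysed. Mass 448 is the normal adduct, 342 the thioethers and 436 the tris(methylthio) products. That tests your conditions, while an authentic hydroxy diene, acetylated and treated likewise, tests your compound class.

Above all, hydrogenate a separate portion over Adams' catalyst. After derivatisation, its keto and acetoxy chains place the oxygen whatever the sulfur chemistry does. For the tomato enzyme, we will take the oxygenation site from that portion, and accept bond positions only when they agree with both it and the diene standard.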